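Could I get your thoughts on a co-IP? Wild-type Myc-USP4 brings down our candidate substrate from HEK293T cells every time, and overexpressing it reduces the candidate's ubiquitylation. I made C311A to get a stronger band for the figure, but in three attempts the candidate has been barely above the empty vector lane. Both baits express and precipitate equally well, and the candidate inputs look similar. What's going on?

My best bet is that C311A is clogged with ubiquitin. Replacing the catalytic cysteine with alanine makes some deubiquitylases, including USP4, bind ubiquitin much more tightly, and USP4 already releases it slowly. Free ubiquitin or unrelated conjugates could then block your candidate or hold the enzyme in a conformation that binds it poorly. A real substrate can therefore come down with wild type alone, so use wild type for the figure, ideally backed by a reciprocal or endogenous IP.

For an inactive control, I'd make C311R, which uses the bulky side chain to keep the ubiquitin tail out of the active site. Binding may be nearer wild type, though not necessarily stronger. C311S is worth including, but it can retain ubiquitin too.

The quickest check is to rerun your IP samples on a 4 to 20% gel and blot for ubiquitin, using a 0.2 µm membrane and keeping the 8 to 17 kDa region. Strong mono- or di-ubiquitin bands with C311A alone would support this explanation. A high molecular weight smear suggests trapped conjugates, which may or may not include your candidate.

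If those bands are absent or C311R doesn't restore binding, there are two other possibilities:

- The candidate may be bound but ubiquitylated. Wild type would trim it to one sharp band, whereas the mutant would leave a faint smear. Expose the whole lane, and treat half the washed beads with about 1 µM USP2 catalytic domain for 30 to 60 minutes at 37°C, with DTT and no NEM. Add sample buffer directly so that you keep anything released. If the band returns, your trap worked.
- The mutant may have a second mutation or altered localisation. Sequence the whole plasmid and compare anti-Myc staining, then reclone if needed.

For the next co-IP, run empty vector, wild type, C311A and C311R together, with the USP2 split included. Do include C311R in the ubiquitylation assay, because a mutant that still binds but fails to reduce the smear is your best evidence that catalysis is required.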